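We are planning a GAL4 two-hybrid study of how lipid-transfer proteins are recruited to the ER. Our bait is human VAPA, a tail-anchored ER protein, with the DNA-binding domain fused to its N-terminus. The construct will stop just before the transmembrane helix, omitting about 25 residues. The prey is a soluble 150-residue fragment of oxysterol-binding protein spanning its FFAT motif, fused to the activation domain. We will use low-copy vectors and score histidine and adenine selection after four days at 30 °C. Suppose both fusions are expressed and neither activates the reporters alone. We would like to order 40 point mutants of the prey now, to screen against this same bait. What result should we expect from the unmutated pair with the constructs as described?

The natural expectation is a positive, since the FFAT motif binds the N-terminal MSP domain of VAPA directly. Let's see whether anything in our constructs would spoil that.

A membrane anchor could keep the bait out of the nucleus, but we have removed it. Does the truncation cost us binding? The helix contributes to VAPA self-association, but we keep the MSP domain and coiled coil, and the GAL4 DNA-binding domain itself dimerizes. That domain does sit next to the MSP fold, but the FFAT site is a surface across the folded domain and doesn't require a free N-terminus.

On the prey side, full-length OSBP could be drawn to membranes by its lipid-binding domains, but we are using a soluble fragment. Some FFAT-like motifs need a phosphate that yeast might not supply, whereas OSBP has a conventional motif with the acidic residue already in place.

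The host isn't entirely a bystander, because yeast has its own VAP, Scs2, which could hold some prey at the ER. Yeast FFAT proteins could likewise occupy some bait. However, these interactions are reversible, with roughly micromolar affinities, and both fusions carry nuclear localization signals, so competition is more likely to trim the signal than abolish it. Our prey might also displace the repressor Opi1 from Scs2 and reduce inositol synthesis, but standard selection medium supplies inositol, and low-copy expression limits that effect.

Finally, adenine selection is fairly stringent for a modest affinity, but a dimeric bait and four days of growth work in our favor, and we have stipulated expression and no autoactivation.

We should expect the unmutated pair to grow under both histidine and adenine selection, perhaps more slowly without adenine. That is very likely, though not certain, and we can order the 40 mutants now with the constructs as described.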